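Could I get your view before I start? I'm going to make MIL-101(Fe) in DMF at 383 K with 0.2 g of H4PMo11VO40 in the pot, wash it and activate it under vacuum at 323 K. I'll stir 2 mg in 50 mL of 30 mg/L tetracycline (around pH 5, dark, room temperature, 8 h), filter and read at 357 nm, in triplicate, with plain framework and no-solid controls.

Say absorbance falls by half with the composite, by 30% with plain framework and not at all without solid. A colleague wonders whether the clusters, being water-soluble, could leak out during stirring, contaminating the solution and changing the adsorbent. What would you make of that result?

Let me see how much could actually leak. You have 40 mg/L of solid, so if roughly a quarter is cluster, at about 1,780 g/mol, complete release would give only around 6 µM. Tetracycline starts near 68 µM, with an absorbance of roughly 1 in a 1 cm cell, and the gap between your two solids is about 14 µM, or 0.2 absorbance units.

Complete release is unlikely anyway. The free acid is soluble, but these bulky anions are assembled into cages with tight windows and held by a positively charged framework, and washing removes the loose ones. Eight hours at pH 5 and room temperature is fairly mild. If a tenth escaped, we would have about 0.6 µM in solution and an adsorbent that had lost only a few percent of its mass.

Which way would that push? Dissolved clusters absorb somewhat at 357 nm, so they would make removal look slightly smaller. To fake the advantage, each escaped cluster would have to destroy or mask more than twenty tetracycline molecules, which is implausible in the dark with no added oxidant. So leakage is too small to change this comparison.

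Each flask holds 1.5 mg of tetracycline, of which the composite removes 0.75 mg and the plain framework 0.45 mg. I would take the result at face value: the composite is the better adsorbent under these conditions, at about 375 mg/g against 225 mg/g.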